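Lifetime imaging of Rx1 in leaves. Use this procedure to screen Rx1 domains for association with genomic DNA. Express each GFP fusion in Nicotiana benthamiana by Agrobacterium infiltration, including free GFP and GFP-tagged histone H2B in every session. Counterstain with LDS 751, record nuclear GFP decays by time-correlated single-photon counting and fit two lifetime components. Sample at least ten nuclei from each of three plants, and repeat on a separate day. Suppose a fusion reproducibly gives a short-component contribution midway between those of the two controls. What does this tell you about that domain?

I'm reading the short component as GFP that transfers energy to LDS 751, which requires the two to be within several nanometres. H2B shows what a chromatin-bound GFP looks like, and free GFP supplies the baseline, including chance encounters with stained DNA in a crowded nucleus.

Could the fusion shorten GFP's lifetime by transferring energy to something else? Ordinary proteins and nucleic acids don't absorb at GFP's green emission wavelengths, so they cannot serve as acceptors, and chlorophyll is confined to plastids, far beyond transfer distance. The GFP chromophore is also shielded inside its barrel. Fusion partners and local refractive index can alter its lifetime slightly, but here they would have to reproduce half the effect of anchoring GFP on stained chromatin. That is unlikely. Imaging the same fusion without stain would confirm that the shortening depends on the dye.

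I also wonder about RNA, since LDS 751 isn't perfectly specific for DNA. To explain this result, the domain would need to sit persistently beside a substantial amount of stained RNA. That would deserve attention if the fusion concentrated in the nucleolus, but nothing given suggests this, and chromatin is the likelier source of a nucleoplasmic signal.

The midway value itself needs a modest reading. The fitted contribution depends on how many molecules are near dye, and also on their distance, orientation and local staining. Half the H2B response could reflect a partly bound population or a GFP held less favourably for transfer, so I can't convert it into 50% occupancy or an affinity.

I would score this domain as positive for association with genomic DNA in the leaf nucleus: some of it lies close to stained DNA, more than free GFP does, with a weaker signal than a core histone. Whether it contacts DNA directly or through a chromatin partner requires a binding assay with purified protein.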